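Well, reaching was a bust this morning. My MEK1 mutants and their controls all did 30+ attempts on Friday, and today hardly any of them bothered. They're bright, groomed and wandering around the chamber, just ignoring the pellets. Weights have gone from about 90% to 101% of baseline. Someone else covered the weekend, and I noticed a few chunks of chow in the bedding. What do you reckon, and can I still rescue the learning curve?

They're full. Going from 90% to 101% with chow in the bedding means they were overfed at the weekend, and bright, groomed mice of both genotypes ignoring pellets is just what you'd expect. Your curve should be fine, since a few days off costs little learned skill.

Here's how I'd get them back:

1. Move them to clean cages today to get rid of the stash, and check the hoppers. Bring over some shaken-out nesting material to limit stress and fighting.
2. Resume the usual ration and weigh daily. Expect about three to five days to return to 90%. Don't fast them to catch up, as very hungry mice reach frantically and sloppily. Keep the original baseline unless they're still growing. The exception is activated MEK1 driven by Rbp4-Cre, which also recombines in liver. Those mutants can die even under mild restriction, so feed both genotypes freely apart from a 2 to 4 hour fast before a 5-minute session, and note the change in your analysis.
3. Pause scored sessions for everyone, so the first to get hungry don't get extra practice. A few reward pellets in the home cage will keep them familiar, and how fast those disappear is a handy readiness test.
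4. Restart everyone together at the usual time of day, feeding afterward. Getting back to 30 or so attempts confirms the explanation.

For the analysis, plot by training session or cumulative attempts rather than calendar day. Keep today in the records, but exclude it from success rates for every animal, including the few that reached, and report why. Compare the first session back with Friday within each genotype. A small dip should clear in a session or two, but if the mutants lose more, analyze before and after the break separately, since retention could be getting mixed in with learning.

If some still won't reach at target weight, try a fresh batch of pellets and give a brief reshaping session with the pellet close to the slot, logging those extra reaches.

For next weekend, leave preweighed rations labeled by cage and day, with a "do not top up" card on each cage, and tell the facility staff as well as whoever is covering.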